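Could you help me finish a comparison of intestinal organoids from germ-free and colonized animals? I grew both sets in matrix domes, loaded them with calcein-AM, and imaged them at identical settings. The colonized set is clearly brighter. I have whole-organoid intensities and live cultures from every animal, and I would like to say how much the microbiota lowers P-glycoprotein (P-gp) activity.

Repeat the comparison on monolayers with rhodamine 123 before saying that P-gp changed in either direction. Calcein-AM fluoresces only after esterases cleave it, and colonization can strongly induce carboxylesterases along with P-gp. Brightness can therefore rise while pumping increases. Organoids in domes also usually pump inward, so exported dye stays inside your measured outline.

1. Seed each animal's cells on separate permeable inserts. Confirm barrier integrity in both groups, and stain for P-gp and an apical marker.
2. Measure rhodamine transport in both directions, with and without tariquidar.
3. Calculate permeability as the linear transport rate divided by membrane area and starting donor concentration.
4. Divide basolateral-to-apical by apical-to-basolateral permeability. Tariquidar should bring this efflux ratio toward one. Compare the inhibitor-sensitive efflux between groups.

Esterase induction is an unproven explanation for your images, so check expression in the cultures and initial calcein-AM hydrolysis rates per unit of lysate protein. Use those rates only to detect confounding. For now, report the brightness difference and state that it cannot separate hydrolysis from efflux.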